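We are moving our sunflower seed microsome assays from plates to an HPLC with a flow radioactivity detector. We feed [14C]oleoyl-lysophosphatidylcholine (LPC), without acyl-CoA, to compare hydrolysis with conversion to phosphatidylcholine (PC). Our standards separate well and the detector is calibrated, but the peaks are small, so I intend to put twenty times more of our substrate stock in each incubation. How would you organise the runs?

Measure your membranes' own LPC and add no more than that, gaining signal through higher specific activity. Safflower's roughly 14 nmol/mg protein is only a guide. Whatever the detector, a big surplus can switch the dominant product from PC to free fatty acid. Support for this is limited, so check several doses.

Integrate diacylglycerol, a probable product of new PC, and credit it to transacylation. Before converting peaks to nanomoles, multiply the stock specific activity by added LPC/(added + endogenous LPC), because unlabelled membrane LPC reacts too.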